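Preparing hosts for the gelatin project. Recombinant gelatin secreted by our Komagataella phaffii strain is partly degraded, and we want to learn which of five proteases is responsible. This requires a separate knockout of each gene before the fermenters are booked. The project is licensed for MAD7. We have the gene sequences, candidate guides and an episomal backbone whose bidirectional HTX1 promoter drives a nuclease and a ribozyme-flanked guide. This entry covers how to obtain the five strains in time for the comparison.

The fraction of K. phaffii colonies that MAD7 edits depends heavily on its nuclear localization signal (NLS) and its exact coding sequence, taken together. Human codons with an SV40 NLS serve Cas9 well, but usually leave MAD7 nearly inactive, and you would have no strains to ferment.

1. Order full-length MAD7 without its stop codon, followed in frame by the NLS of K. phaffii Set7 and a stop. Replace SV40 entirely, because the benefit of combining signals is unknown.
2. Copy a human-optimized sequence already validated with Set7, and forbid vendor reoptimization. Synonymous versions can edit anywhere from a minority of colonies to most of them. If you cannot get one, compare several versions or use the developer's E. coli-optimized gene. Avoid defaulting to K. phaffii codons, which can give few transformants and no editing with Set7.
3. Use the developer's E. coli guide scaffold. Its advantage is modest, so settle steps 1 and 2 first.
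4. Pilot against GUT1 alongside empty vector. Count transformants, score 40–70 random colonies for poor growth on glycerol, and sequence several. This check matters because the design advice rests on narrow evidence. Low editing calls for reviewing the NLS and coding sequence as well as the guide. Scarce transformants suggest toxicity, although the mechanism is unproven.
5. Try several guides per protease and measure the edited fraction p for each. A good GUT1 result does not guarantee other targets, and MAD7 fails at many more genes than Cas9 does.
6. Pick enough colonies, n, for 1 − (1 − p)^n to reach 0.95. You need five when p is 0.5, but 59 when p is 0.05.
7. Book the fermenters once sequencing confirms a disruption in each gene. An unedited clone would make the responsible protease look innocent.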